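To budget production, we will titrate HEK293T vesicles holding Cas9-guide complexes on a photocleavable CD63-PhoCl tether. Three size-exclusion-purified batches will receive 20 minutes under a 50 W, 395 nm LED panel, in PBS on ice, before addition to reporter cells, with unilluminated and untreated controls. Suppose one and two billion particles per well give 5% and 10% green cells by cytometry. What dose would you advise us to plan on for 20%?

The 395 nm exposure deserves a moment's thought, since the guide and Cas9 must survive it. However, RNA and protein absorb mainly around 260 and 280 nm and hardly at all at this wavelength, PBS contains no photosensitiser, and the ice limits heating. More decisively, every dose receives the same illumination, so any loss of activity is already included in the 5% and 10% readings. It does not affect the extrapolation.

Those readings are proportional to dose and far from saturation, so simple scaling gives four billion particles for 20%. Allowing for some particles reaching cells that are already edited, a single-hit model gives about 0.052 effective events per cell per billion particles. Reaching 20% requires about 0.22 events per cell, or roughly 4.3 billion particles.

Plan on about 4 to 4.5 billion particles per well, using the upper figure for the production budget. Keep the cell number, well volume, illumination and readout time the same as in the titration.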